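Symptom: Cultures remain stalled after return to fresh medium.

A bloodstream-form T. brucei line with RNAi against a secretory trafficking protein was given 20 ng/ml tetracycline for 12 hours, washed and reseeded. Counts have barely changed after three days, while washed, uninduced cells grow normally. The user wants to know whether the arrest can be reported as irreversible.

Possible cause: Residual inducer may be maintaining knockdown. Even 20 ng/ml can be about ten times the tetracycline needed for arrest. Persistently low target mRNA would fit this explanation without proving it.

Remedy: Change to doxycycline and minimise the dose before repeating the washout. With tetracycline-free serum, run 0, 30, 100, 300, 1,000 and 3,000 pg/ml against full induction. Adopt the lowest concentration giving the same growth curve in all repeats. Around 300 pg/ml is a sensible expectation and is dilute enough to allow recovery despite doxycycline's potency. Reducing tetracycline to about 2 ng/ml can also give arrest, but reportedly less reproducibly.

Repeat the 12-hour pulse, wash in 20 ml of medium, maintain selection, and monitor growth and transcript for at least three days.

If growth returns: Confirm that 1 µg/ml tetracycline arrests it again. Use limiting dilution at washout, against washed, uninduced cells, to estimate the recovering fraction.

Caution: These doses derive from one VSG line, and washout failure at higher doses is unproven. Your arrest may truly be permanent.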